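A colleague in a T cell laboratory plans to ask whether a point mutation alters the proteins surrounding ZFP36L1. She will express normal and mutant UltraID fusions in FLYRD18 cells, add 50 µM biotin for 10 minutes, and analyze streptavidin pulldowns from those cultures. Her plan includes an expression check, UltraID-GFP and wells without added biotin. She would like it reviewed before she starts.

This pulse would be a concern in expanded primary human T cells, where it gives no clear labeling and the starting recipe is 500 µM for 16 hours. Her labeling takes place in FLYRD18 cells, however, and they label well with 50 µM for 10 minutes. Using ZFP36L1 as the bait doesn't change that, and a longer incubation would give up time resolution for no need. She should confirm expression, compare the signal with her no-added-biotin wells as planned, and proceed with the standard pulse.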